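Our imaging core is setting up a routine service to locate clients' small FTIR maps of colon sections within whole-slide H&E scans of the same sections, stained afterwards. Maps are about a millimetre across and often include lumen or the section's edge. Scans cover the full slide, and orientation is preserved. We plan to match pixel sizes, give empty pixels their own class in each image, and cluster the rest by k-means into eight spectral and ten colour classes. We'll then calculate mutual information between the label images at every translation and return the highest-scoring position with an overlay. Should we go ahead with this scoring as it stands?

Mutual information suits images whose contrasts differ, and it works best when they show much the same object and begin roughly aligned. Your small map must instead beat every other position on a slide, so what matters is how well a wrong position can score.

Using the same section, with orientation preserved and pixel sizes matched, makes a translation search reasonable. Having eight classes in one image and ten in the other is harmless, since the score needs no one-to-one correspondence. Pure glass is also harmless, because a window with one label has zero mutual information.

Partly empty windows are more troublesome. Your score rewards agreement between empty regions as it does agreement within tissue, and the split between tissue and emptiness can contribute up to one bit. That split is sharp in both modalities, whereas spectral and colour clusters may correspond only loosely, since colour clustering partly follows stain intensity and thickness. A colon section offers many similar stretches of edge and lumen, and the score even rewards empty map pixels falling consistently on one tissue class.

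The true position earns the outline reward too, so it should win when outlines are preserved and the tissue is distinctive. But staining after FTIR can wash out luminal material and shift or lift edges. A modest loss of outline agreement can then outweigh the advantage from internal structure, especially in repetitive mucosa. The overlay is a weak safeguard, because a wrong location chosen for its matching outline will look convincing.

Since your maps often contain empty space, plausible but misplaced matches are a credible enough risk that I would change the scoring before launch. Use the empty masks only to rule out grossly incompatible positions, and rank the rest by mutual information over pixels that are tissue in both images. Require most of the map's tissue to be included, so that tiny overlaps cannot win by chance.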